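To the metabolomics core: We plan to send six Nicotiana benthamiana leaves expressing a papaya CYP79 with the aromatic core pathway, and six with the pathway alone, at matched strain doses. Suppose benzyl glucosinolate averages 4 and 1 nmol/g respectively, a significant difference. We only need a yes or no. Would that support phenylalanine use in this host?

Reply: Your baseline is made by living tissue, and such baselines can shift under treatment. An active CYP79 can abolish the leaf's benzyl background, possibly through competition, so the difference from the control may understate its output. That misleads when you want an amount, or would reject a substrate for showing no excess.

You would be doing neither. Assuming that host production doesn't rise, the enzyme supplies 3 nmol/g if the background stays and 4 if it vanishes, and both mean yes. Send the twelve leaves as planned, show both means, and report the excess as support for phenylalanine use with this pathway.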